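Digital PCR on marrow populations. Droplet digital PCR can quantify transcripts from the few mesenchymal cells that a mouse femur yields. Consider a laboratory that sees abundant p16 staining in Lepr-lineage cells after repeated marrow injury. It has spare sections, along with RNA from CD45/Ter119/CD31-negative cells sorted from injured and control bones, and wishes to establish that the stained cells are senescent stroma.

Most people would first measure Cdkn2a in the RNA and treat a rise as confirmation. However, sorting loses most mature adipocytes, and after repeated injury these reporter-bearing descendants of stroma can hold most of the staining. Even a precise transcript count therefore describes different cells.

Co-stain the spare sections for p16, perilipin and LepR, and assign nuclei in z-stacks. Divide positive cells by total cells separately for adipocytes and perilipin-negative, LepR-positive stroma. A claim of increased stromal senescence needs, at minimum, a stromal fraction above that of controls.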